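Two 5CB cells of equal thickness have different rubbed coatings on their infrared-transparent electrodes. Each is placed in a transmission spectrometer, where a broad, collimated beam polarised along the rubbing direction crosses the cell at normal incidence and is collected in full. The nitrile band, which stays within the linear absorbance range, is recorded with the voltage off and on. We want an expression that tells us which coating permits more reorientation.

Take the baseline-corrected absorbance ratio directly. Absorbance is approximately A = kcd⟨cos²θ⟩, where k is a band constant, c is concentration, d is thickness and θ is the angle between bond and polarisation. Switching leaves kcd essentially fixed, so A_off/A_on = ⟨cos²θ⟩_off/⟨cos²θ⟩_on.

Confocal Raman signals carry an additional collection factor, which changes when switching alters the refractive index and distorts the focus. They need normalising to a polarisation-insensitive band. This collimated, fully collected beam has no focal volume to distort, so the larger ratio indicates the larger thickness-averaged change.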